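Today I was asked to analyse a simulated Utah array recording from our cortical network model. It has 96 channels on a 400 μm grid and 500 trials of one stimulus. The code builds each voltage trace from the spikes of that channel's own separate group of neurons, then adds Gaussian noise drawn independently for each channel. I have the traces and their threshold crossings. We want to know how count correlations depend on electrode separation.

Could anything besides the neurons make these channels cross threshold together? On an implanted array it could, because electrodes share background voltage even after median subtraction. There I would look for excess submillisecond coincidences and whiten across channels before detecting spikes. Here, though, each channel gets its own independent noise, and no neuron appears on two channels. The background covariance is diagonal by construction, so whitening would do little more than rescale each trace. I will work with the existing crossings.

I will count events per channel in the same window on all 500 trials, take the Pearson correlation for each pair, and average the pairs in distance bins. Resampling whole trials will give me error bars. Any correlation beyond sampling error must come from the model's neural activity.

I should still check that the threshold is sensible, since missed spikes and independent noise crossings can weaken correlations. Each channel also pools several cells, so I will label the curve as multiunit and list the mean rates beside it.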